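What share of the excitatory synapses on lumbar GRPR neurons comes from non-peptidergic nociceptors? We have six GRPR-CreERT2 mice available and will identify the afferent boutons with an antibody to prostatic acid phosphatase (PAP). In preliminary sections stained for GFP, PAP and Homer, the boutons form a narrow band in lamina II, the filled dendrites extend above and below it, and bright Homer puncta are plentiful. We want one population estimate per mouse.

Let the cells receive S synapses from PAP boutons and R from the rest. We seek F = S/(S + R). If a marker reveals proportions u and v of these groups, the images yield uS/(uS + vR). The total is right only if both proportions approach one, and the fraction only if they are equal.

Homer guarantees neither condition. Many synapses on GRPR neurons stain weakly or undetectably, despite well-stained neighbours and undiminished Homer1 mRNA. The total therefore falls short, and F could shift either way. We need a label independent of Homer and confined to our cells, which leads to Cre-dependent PSD95-tagRFP, with GFP to outline the dendrites.

Each 300 nl injection should contain about 5 × 10⁹ genome copies of AAV9-hSyn-flex-PSD95-tagRFP and 2.6 × 10⁸ of AAV8-CAG-flex-GFP. Infuse at 30–40 nl/min, 400 µm from the lumbar midline and 300 µm down. Administer tamoxifen four to five days afterwards, and fix by perfusion with 4% formaldehyde near day 18. Immunolabel 60 µm sections for GFP and PAP, keeping red free and including Homer in a subset. Collect stacks at 63×/1.4 with 0.3–0.5 µm spacing, preferably by Airyscan.

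Cells missing a vector cannot be scored, so accept only doubly labelled dendrites. Selection must be independent of source, so conceal PAP while choosing tagged puncta in spines and shafts. Where dendrites overlap, take the punctum nearest a fixed corner of each 3 µm grid square, gathering at least 100 per region from several regions and sections per animal. Then uncover PAP.

If k of n puncta sampled within the band are apposed, k/n describes that band alone. With w as the share of all the cells' puncta lying inside it, F = (k/n) × w.

Finally, test the assumptions, since the tag may miss synapses or change their size and number. Most spines should contain it, puncta should face glutamatergic boutons, and spine density should match fill-only controls. The proportion of tagged puncta without Homer estimates what immunostaining would have lost.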